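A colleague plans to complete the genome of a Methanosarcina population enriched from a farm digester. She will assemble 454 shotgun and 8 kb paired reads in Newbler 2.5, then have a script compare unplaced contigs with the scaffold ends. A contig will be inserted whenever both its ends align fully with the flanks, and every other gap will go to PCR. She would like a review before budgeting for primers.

A collapsed repeat contig often belongs at several loci while its tip matches only one of them. This is known from mixed Dehalobacter strains assembled in Newbler 2.5, and her enrichment is close enough to plan for it. Her script would refuse correct bridges at the other loci and send them needlessly to PCR. Inserting those contigs whole would be no better, as it would add foreign tips and duplicate the overlaps.

The script should keep local BLASTN overlaps with identity above 95% and E-values below 1e-10, and allow a repeat to serve several gaps. Each unmatched tip should then be searched separately against the assembly. When it matches the flank of another copy and locally anchored reads give it no support, she should remove it and retain the unique flank. Any other mismatch could be a strain variant or the wrong repeat, so both paths should await long-insert pairs or PCR.

I recommend merging each overlap once, confirming pairs at both junctions and agreement with the gap estimate, and budgeting primers for the gaps still unresolved.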